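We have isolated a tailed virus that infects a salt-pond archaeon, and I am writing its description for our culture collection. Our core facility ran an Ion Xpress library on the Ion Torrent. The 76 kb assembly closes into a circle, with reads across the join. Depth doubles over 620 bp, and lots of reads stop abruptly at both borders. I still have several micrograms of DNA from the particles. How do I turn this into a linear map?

Use that remaining DNA for run-off Sanger sequencing, because 620 bp is only a likely minimum for your terminal repeat. A library that underrepresents the tips pulls both the read stops and the depth change inward, however crisp they look. In phages, this preparation can leave one end about 75 bp short while the other is correct. The evidence is sparse and may not transfer to your virus, so test each end instead of adding an offset.

First refine the borders using the ratio of mean depth in the next 100 bp to the previous 100 bp. Find a maximum over 1.8 followed by a minimum under 1/1.8, each with one window over 1.8 times average depth. Take the strongest nearby read-edge peaks.

Order two outward-facing primers within the repeat, 150–250 bp from their respective peaks. Sequence the particle DNA directly, well past each prediction. The last true base precedes an extra A where the signal roughly halves. Draw the map and recalculate the repeat from those bases, marking both ends approximate meanwhile.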